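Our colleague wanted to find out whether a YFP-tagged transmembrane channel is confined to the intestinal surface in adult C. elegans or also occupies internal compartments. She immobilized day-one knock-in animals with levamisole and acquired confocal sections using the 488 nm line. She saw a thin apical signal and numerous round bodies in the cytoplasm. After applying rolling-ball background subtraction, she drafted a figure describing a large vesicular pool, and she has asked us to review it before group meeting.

Most people would begin as she did, by imaging live and cleaning up the background afterwards, on the assumption that killing the worm would ruin YFP and add glow. However, rolling-ball subtraction retains small bright objects, including the intestine's autofluorescent granules. Her figure cannot yet distinguish those from vesicles carrying the channel.

We recommend repeating the imaging after brief fixation in plain 95°C water. For unknown reasons, this all but erases gut autofluorescence under 488 and 561 nm light, whereas a tag anchored in the plasma membrane usually retains its intensity and location.

She should rinse tagged and untagged adults in S medium and leave each batch in a small drop in a 1.7 ml polypropylene tube. Levamisole must be left out, as it introduces artifacts during heating. She then adds around 1 ml of the preheated water, cools the tube promptly, and transfers the settled animals to S medium. A pilot spanning a few seconds to a minute will identify the least heating that darkens the granules. The worms go on a grooved 10% agar pad, trimmed to fit within the coverslip and sealed with beeswax.

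Controls are essential, because support for the method is qualitative and comes from few animals. On the same day, she should image live siblings of both strains in 3 mM levamisole, with the same acquisition and contrast settings. The untagged intestines give the residual autofluorescence as (fixed − background)/(live − background), which ought to be a small fraction. Granule-free regions of tagged worms will show whether the channel's brightness and arrangement have survived.

Bodies that persist only in tagged worms, and have counterparts in live ones, would support an internal pool. If they all vanish while the apical signal holds, they were probably granules.

The lumen will turn from a ribbon into a tube, so any surface intensity ratio needs matched sections and live confirmation. She should also avoid relying on peripheral membrane endosome markers in heated worms. These preserve poorly, as do soluble, nuclear interior and mitochondrial reporters.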